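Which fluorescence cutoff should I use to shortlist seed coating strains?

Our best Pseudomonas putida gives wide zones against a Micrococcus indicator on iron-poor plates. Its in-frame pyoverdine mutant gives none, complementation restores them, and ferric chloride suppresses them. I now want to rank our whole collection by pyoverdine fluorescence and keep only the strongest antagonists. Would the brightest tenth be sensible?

That ranking could discard your best antagonists. Your controls show that the pathway is needed, but deleting or repressing it can also eliminate a separate antimicrobial.

First spot HPLC-checked pyoverdine on the same indicator and agar, at doses spanning what your strain secretes, beside iron-saturated and solvent controls. A faint halo cannot explain a wide zone. Then grow the strain in different iron-poor media and compare pyoverdine levels with extract activity on one assay agar. Bright but inactive samples count against your screen. Unless the activity purifies with pyoverdine and realistic doses reproduce it, rank by inhibition itself.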